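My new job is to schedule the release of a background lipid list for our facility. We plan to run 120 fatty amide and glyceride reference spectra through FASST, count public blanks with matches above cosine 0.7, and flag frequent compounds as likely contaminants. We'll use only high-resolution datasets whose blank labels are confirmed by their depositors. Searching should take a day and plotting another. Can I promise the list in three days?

Mislabelled blanks are the obvious fear, but the depositors' confirmation covers that. What bothers me is that the timetable treats an approximate comparison as a finished identification. When software pares records down to search them faster, it probably loses the very details that would contradict a resemblance. Too much gets through.

Here the pared records are FASST's indexed spectra. Assorted background ions could share a few fragments with my lipids and swell their counts in blanks. Our users would then dismiss real biological signals because my list called them contaminants.

So the search delivers candidates only, and I need time to rescore every one against its raw spectrum. Looking over a few mirror plots would leave nearly all the bad rows in place. I'll fetch the originals by identifier, set aside failed retrievals, and recompute cosines with peaks paired one-to-one within 0.02 Da and all peaks in the denominator. A hit stays if it exceeds 0.7 with at least three matched ions. I'll time this on the first thousand hits, scale up to the full table, and promise a date that lets rescoring finish before any blanks are counted.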